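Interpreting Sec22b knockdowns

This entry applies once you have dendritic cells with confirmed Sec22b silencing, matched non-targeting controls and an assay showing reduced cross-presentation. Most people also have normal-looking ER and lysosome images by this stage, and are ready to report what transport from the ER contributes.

1. Stain Sec22b, insulin-regulated aminopeptidase (IRAP) and syntaxin 6 together. Standard panels overlook IRAP/syntaxin 6 storage endosomes, which knockdown can almost abolish.
2. Collect at least ten unsaturated confocal planes at fixed settings, so intensities are comparable.
3. Graph both markers against each cell's Sec22b, because variable silencing reveals dose dependence.
4. If both drop, assay phagosome maturation and ER delivery separately. IRAP deficiency alone accelerates maturation and impairs cross-presentation.
5. Confirm by rescue or knockout, because only one hairpin supports this endosome effect.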